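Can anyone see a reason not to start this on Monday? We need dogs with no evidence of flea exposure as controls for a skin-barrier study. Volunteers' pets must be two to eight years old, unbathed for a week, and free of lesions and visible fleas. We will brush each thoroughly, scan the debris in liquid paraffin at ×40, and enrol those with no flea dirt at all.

Best answer. You are defining a group by a negative finding, after already removing the obvious positives. Whatever remains will be faint, and faint cases are where looking for individual fragments does worst. The reason is probably that one fleck among many attracts little attention unless something makes its colour spread.

Your inspection removes the plainly infested dogs and leaves the microscope to find those with a speck or two. Some will slip into the control group, and could blur any difference you hope to measure.

Make one change before Monday. A wet-paper test catches these lightly contaminated dogs more often than a slide does, although the slide adds a few of its own. Take out the hair and make two equal piles of dry debris. Mount and scan one. Put the other on white blotting paper, wet it with three drops of water, and wait ten minutes for it to dry before tapping away the particles. Exclude any dog with a reddish halo or a characteristic particle, and enrol only those negative on both.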